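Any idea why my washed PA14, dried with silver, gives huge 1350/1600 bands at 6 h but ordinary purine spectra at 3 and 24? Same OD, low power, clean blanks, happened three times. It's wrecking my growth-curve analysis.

It's most likely pyocyanin or a related phenazine. Washing clears the medium, but drying appears to release what the cells held at harvest, and traces of pyocyanin can swamp the purine bands. At 3 h production has barely started, while at 6 h, around late exponential phase, it is under way. By 24 h the broth may be blue-green, but the cells probably hold little, letting purines dominate again. The origin inside the cells isn't certain, but three repeats suggest real biology.

The quickest check is to run about 10 µM pyocyanin and filtered 6 h supernatant with your silver and compare the whole patterns. The decisive one is a PA14 mutant lacking both phz operons, which should lose the bands. To check release on drying, test supernatant from washed cells mixed with silver but never dried, which should also lack them. Burning is less likely at low power, but suspect it if they are broad humps that grow on repeated scans.

For the growth curve, keep the 6 h point and add 5, 8 and 12 h to bracket it. Fit the spectra as a purine component plus your pyocyanin reference, and avoid normalising to the tallest peak or total area, which makes everything else appear to collapse. Even then, purine intensity may read low because the molecules compete for silver. Don't read the pyocyanin component as the amount secreted.

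If you only want the purine trend, run the curve in the mutant, since extra washes are unlikely to remove pigment held inside the cells. Keep a fixed interval before adding silver and the same drying time at every timepoint.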